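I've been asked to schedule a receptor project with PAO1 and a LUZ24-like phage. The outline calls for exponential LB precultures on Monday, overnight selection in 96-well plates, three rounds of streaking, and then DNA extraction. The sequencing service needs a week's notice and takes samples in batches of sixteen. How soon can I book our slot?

Every date hangs on one untested step, which is killing nearly all the starting population. Susceptibility can depend on diet, and when normal cells live through a challenge, rare mutants stay rare. Here LB can leave PAO1 largely unharmed, probably because growing cells show about one tenth of the Psl receptor they have in minimal medium. I might reach the deadline with only wild type to submit.

Other labs' experience is uneven, so I'll reserve the first day for a 24-hour comparison of LB with MOPS plus 20 mM acetate, calcium and iron. Each gets 10⁵ CFU/mL, with and without phage at MOI 1. A medium that clears will serve for every stage through confirmation. If that is acetate, selection needs 36–48 hours, and I should allow for slower precultures and streak plates as well. I'll book once purified isolates retest as resistant in that medium.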